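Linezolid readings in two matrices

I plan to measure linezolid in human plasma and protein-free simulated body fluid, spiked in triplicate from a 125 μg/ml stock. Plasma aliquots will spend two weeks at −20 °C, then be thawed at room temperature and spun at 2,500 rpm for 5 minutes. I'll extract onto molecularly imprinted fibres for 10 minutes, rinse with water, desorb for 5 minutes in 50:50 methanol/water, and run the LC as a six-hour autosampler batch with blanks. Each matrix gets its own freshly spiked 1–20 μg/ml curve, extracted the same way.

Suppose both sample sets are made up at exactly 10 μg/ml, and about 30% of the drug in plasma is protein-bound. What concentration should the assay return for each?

Your fibres sample mainly free linezolid, so plasma may give a smaller peak than simulated body fluid, roughly 70% as large if binding is the only difference. However, your plasma standards undergo the same binding and extraction. Linezolid binds weakly and equilibrates quickly, with an approximately constant bound fraction over this range, so fresh standards should behave like the stored samples. The lower recovery is built into the plasma calibration slope, which reports total concentration.

Storage loss would not cancel, because your standards are fresh. You would need about 10% degradation to bring the result down to 9 μg/ml, though, and linezolid is stable enough that two weeks at −20 °C, one thaw and six hours in methanol/water should cost a few percent at most, as a rough estimate. The gentle spin will not sediment soluble albumin or the drug bound to it.

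You should therefore get about 10 μg/ml for both plasma and simulated body fluid, within ordinary assay error. The free concentration in plasma is about 7 μg/ml, but your matrix-matched curve will return the total of 10 μg/ml.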